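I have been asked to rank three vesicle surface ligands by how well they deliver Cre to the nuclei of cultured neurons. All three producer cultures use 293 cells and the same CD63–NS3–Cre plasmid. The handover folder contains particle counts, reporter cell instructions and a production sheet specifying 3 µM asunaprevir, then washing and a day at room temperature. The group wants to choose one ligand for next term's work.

My ranking depends on every batch carrying Cre that can leave the membrane. Following this sheet, I would get almost exclusively fusion protein, and could reject a good ligand for a loading failure. A longer incubation will not help, as isolated vesicles show essentially no extra release over 72 hours, even at 37°C.

So I need new batches made with no inhibitor. NS3 apparently works slowly enough that part of the fusion reaches budding vesicles before it is cut.

First, I will transfect the suspension cultures and keep them serum-free at 37°C. I will add a small 3 µM asunaprevir culture to locate the fusion band, and an unanchored Cre culture to confirm that passive entry is negligible.

After 48 hours, I will do the differential spins, iodixanol flotation and PBS wash at 4°C. Anything I cannot analyze fresh goes straight to −80°C.

Then I will blot producer cells and vesicles for Cre, looking for the released protein and a fusion about 60 kDa heavier. For each ligand I need the cleaved fraction, free/(free + fusion), and the free signal per particle. A batch cut too early could look excellent on the first number while carrying very little. I will also verify that free Cre is protected from proteinase K until I add detergent.

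If all batches are poor, I will change production conditions or try a DnaB mini-intein modified for C-terminal cleavage. Its release would also have to happen before isolation.

Only then can I dose neurons with matched amounts of free Cre. Endosomal escape is a separate obstacle, so I will test with and without chloroquine, titrating toxicity before using anything near 50 µM.

The loading evidence amounts to representative Cre blots in one producer line. It cannot tell me how much release is enough, so I will run several doses per ligand.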